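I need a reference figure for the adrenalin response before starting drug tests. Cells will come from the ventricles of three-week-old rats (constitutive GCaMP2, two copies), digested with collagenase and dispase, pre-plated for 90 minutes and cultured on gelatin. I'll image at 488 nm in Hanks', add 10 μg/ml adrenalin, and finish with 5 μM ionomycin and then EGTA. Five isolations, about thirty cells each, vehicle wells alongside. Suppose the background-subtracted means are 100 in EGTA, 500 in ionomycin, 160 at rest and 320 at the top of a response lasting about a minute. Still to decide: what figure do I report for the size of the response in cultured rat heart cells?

I start from the fact that this calibration was developed for dye-loaded cells. It assumes that the indicator follows the signal, is not saturated, and leaves calcium handling largely intact. Does a permanently expressed protein meet those conditions?

Speed looks fine. GCaMP2 responds within fractions of a second, which would blunt individual beats but hardly a response lasting a minute. Saturation also looks fine, since rest sits at (160 − 100)/400, or 15% of the range, and the peak at 55%.

I take buffering more seriously with two copies expressed for life. Still, the sensor would have to rival the cell's own buffers. I would roughly expect micromolar sensor against a hundred micromolar or so of native sites, and over a minute the calcium level depends mainly on influx, release and pumping. Very high expression can alter heart cells, but nothing here suggests that, and the drug tests will use the same line.

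I would report a peak ΔF/F0 of 1.0, a doubling of fluorescence, with 10 μg/ml adrenalin. That is a rise from 15% to 55% of the EGTA-to-ionomycin range, or 40 percentage points. I would give it alongside the vehicle value and the spread across five isolations, labelled as GCaMP2 fluorescence rather than calcium concentration.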